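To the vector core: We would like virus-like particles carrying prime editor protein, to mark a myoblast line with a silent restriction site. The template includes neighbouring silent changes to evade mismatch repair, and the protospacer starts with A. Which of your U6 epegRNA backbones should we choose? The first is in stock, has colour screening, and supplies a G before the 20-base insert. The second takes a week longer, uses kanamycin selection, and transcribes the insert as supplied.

Thank you for the details. Mismatch repair would normally be our first concern with a small edit, but your template already addresses it.

Of the differences you list, only one ends up in the molecule that your cells receive. An addition meant to make something easier to manufacture can also make it slightly worse at its job. Cells that keep making their own supply can often absorb that cost, whereas cells given a single small ration have nothing in reserve.

The first backbone's G is there to help transcription, but it lengthens your spacer to 21 nucleotides. An epegRNA already holds Cas9 relatively weakly, and the overhang probably worsens matters, leaving less functional complex in each particle. The week you saved could be spent making more particles or screening mostly unmarked myoblasts.

We recommend the second backbone. With particle delivery, a 20-nucleotide spacer edits some targets about three to five times as well as the extended form, although the evidence covers few sites and your gain may differ. Send us the native 20-mer, beginning with its A. Since starting bases may not all be transcribed equally, we suggest also sending a version with G in place of that A, for the same backbone. We will produce and concentrate them together and report capsid concentrations. Apply matched dilutions in replicate, sequence around day three, and order the full batch with the 20-mer that gives more correct, indel-free reads before the response levels off.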